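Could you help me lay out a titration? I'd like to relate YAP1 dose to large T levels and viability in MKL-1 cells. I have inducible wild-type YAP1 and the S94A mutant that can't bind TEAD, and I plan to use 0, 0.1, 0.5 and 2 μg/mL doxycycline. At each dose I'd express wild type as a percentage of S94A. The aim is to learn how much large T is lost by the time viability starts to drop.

Add a GFP line in the same vector and take it through the whole titration. Induced S94A raises large T RNA and protein in MKL-1, so your percentages would show more loss than wild type really causes. Nor can you assume that the rise is equal at every dose, so it could distort the curve's shape too.

1. Run all three lines at all four doses in biological replicates.
2. Collect RNA on day 3 and renew the medium and doxycycline. On day 6, measure viability and blot for large T and YAP1.
3. Divide wild type and S94A separately by GFP at the matching dose. If the untreated lines differ, first divide each by its own zero-dose value.
4. Inspect GFP across doses. A drift in large T suggests an effect of doxycycline or overexpression itself.

At full induction, expect wild type to remove around half the transcript. For viability, accept S94A as a baseline only if it closely tracks GFP. Keep its curve as your test of TEAD dependence, and read your threshold from the wild-type values referenced to GFP.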